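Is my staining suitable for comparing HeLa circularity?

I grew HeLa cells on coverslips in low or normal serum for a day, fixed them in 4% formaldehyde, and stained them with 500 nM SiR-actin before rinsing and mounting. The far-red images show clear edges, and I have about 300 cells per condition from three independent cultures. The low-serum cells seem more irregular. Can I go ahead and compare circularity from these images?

Images like yours arise when the dye binds actin filaments and software traces the boundary of the signal. Whether that boundary can be trusted depends partly on whether the cell could respond to the dye. Living HeLa cells can, because SiR-actin stabilises their filaments. Hours of exposure can produce blebs and aggregates, and verapamil can make matters worse. That is why the weaker-binding SiR-XActin is preferable for live shape measurements.

You fixed your cells before they met the stain, so their shapes were already set and the probe could not make them bleb. SiR-actin is a good choice here, since it is bright and survives rinsing, whereas SiR-XActin washes out quickly. Go ahead with the images you have.

Segment both conditions with the same settings, overlay a sample of masks to check them, and exclude cells cut off by the image border. Calculate 4π × area / perimeter² for each cell. Then summarise each condition within each culture and compare those paired values, treating the three cultures as your replicates.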